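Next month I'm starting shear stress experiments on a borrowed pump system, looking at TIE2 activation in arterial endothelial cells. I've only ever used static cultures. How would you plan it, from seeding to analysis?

I'd start with a small pilot comparing static culture with steady laminar flow at about 15 dyn/cm². First run the pump overnight without cells to find leaks, and measure its actual flow rate to calculate shear for your chamber.

Seed early passage arterial cells in fibronectin-coated channel slides at about 100,000 cells/cm² and allow one to two days to reach confluence. Feed static channels at least daily, since their tiny volume depletes quickly. Equilibrate medium and tubing in the incubator overnight, because bubbles strip cells.

For acute signalling, rest cells in 1% serum for three hours, then collect after 0, 15, 30 and 60 minutes of flow in the same medium. For an adapted arterial state, ramp up over an hour and run for 24 to 48 hours in complete medium. Include a static positive control with 300 ng/mL Ang1 for 20 minutes.

Lyse immediately on ice with phosphatase inhibitors, including vanadate, and blot for phospho and total TIE2 and AKT. Check protein yield early, as TIE2 immunoprecipitation may require pooled slides or a larger chamber. Alignment and KLF2 induction at 24 hours confirm that the cells sensed flow.

Then do at least three independent runs, counting slides sharing a reservoir as one replicate. Add oscillatory flow (±5 dyn/cm², 1 Hz) if your question concerns atherosclerosis.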